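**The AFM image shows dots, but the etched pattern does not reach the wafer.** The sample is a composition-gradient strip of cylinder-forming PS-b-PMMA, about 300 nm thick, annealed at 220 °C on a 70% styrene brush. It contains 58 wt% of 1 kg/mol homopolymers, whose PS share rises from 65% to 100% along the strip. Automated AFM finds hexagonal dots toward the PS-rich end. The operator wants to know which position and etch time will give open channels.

The usual response is to pick the dotted region and etch longer, which assumes that the brush has stood the cylinders upright. That holds for neat copolymer but can fail with this much short homopolymer.

**Suspect horizontal cylinders.** Short chains probably concentrate at the substrate, where chain ends are favored. Cylinders that lie down let the PS matrix and its homopolymer cover the styrene-rich brush. The dots at the PS-rich end may be spheres. Neither structure provides vertical channels.

**Check beneath the surface.** Cleave an unetched strip at several positions and image down to the wafer by SEM. Use two perpendicular cuts, because cylinders viewed end-on also resemble spheres.

**Change the formulation or the surface.** If slots are acceptable, use a PMMA-rich additive at about half the film mass, bringing total PS to roughly 0.45. The resulting lamellae should mostly stand on this brush, because that lets both homopolymers reach it. If round channels are essential, screen brushes with the actual blend. Evidence is limited to one copolymer, brush and thickness, so confirm either remedy in cross section.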